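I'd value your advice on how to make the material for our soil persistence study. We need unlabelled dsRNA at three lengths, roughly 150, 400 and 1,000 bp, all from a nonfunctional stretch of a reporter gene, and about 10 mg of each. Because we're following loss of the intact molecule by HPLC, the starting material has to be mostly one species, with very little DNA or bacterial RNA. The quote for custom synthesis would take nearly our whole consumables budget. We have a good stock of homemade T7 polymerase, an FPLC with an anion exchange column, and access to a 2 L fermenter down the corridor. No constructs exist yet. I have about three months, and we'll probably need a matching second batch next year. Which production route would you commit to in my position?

I'd commit to in vitro transcription with your own polymerase. Fermentation brings host RNA and ragged ends, and is harder to match next year.

Clone and sequence one reporter fragment, then PCR a separate single-promoter template for each strand. Avoid putting inward-facing promoters on one template, which can cut yield severalfold, probably because the polymerases collide. Pilot at 50 µL with 5 mM each NTP, 20 to 40 mM magnesium and pyrophosphatase, for four hours at 37 °C. Budget about 5 mL per strand, assuming 2 mg/mL and half lost in purification.

Treat with DNase, desalt, anneal equimolar strands, trim with RNase T1 and purify by anion exchange. Take the 1,000 bp product through to HPLC first, since it will be hardest to resolve, and add size exclusion if shoulders persist.

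If yields allow, make next year's material now and store aliquots at minus 80 °C.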